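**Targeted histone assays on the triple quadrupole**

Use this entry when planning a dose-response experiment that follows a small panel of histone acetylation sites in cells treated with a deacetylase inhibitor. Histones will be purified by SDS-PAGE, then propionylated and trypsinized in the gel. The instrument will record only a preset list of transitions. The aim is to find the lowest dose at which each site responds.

Do not use the solution-digest labeling conditions of 1% phenyl isocyanate (PIC) for 60 minutes. They leave appreciable unlabeled material in these extracts, and a transition list restricted to labeled peptides shows only smaller peaks, with no sign of the missing portion.

1. Recover peptides with 50% and then pure acetonitrile, without formic acid. Protonated amines will not take the label.
2. Reduce the volume below 3 µl, add water to 9 µl, and add 1 µl of 1 M triethylammonium bicarbonate. This sets pH 8.5 for the reaction.
3. Make a new batch of 5% (v/v) PIC in acetonitrile inside the fume hood, because its vapor is toxic.
4. **Give each sample 3 µl and react for 90 minutes at 37 °C.** This is the key change, as it moves more peptide into the monitored form.
5. Add 8 µl of 1% trifluoroacetic acid and desalt, so the sample is ready for injection.
6. Because conversion may remain incomplete, include transitions for unlabeled versions of several abundant peptides throughout the dose series.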